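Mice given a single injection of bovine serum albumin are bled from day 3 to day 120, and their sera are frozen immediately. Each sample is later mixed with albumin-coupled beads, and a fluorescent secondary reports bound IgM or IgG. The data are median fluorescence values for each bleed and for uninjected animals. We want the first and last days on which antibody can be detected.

Signal is roughly background plus bound antibody times the fraction accessible to the secondary. Active complement probably lowers that fraction to between a half and a tenth, so weak bleeds vanish while strong ones remain positive. Dilution raises the fraction but reduces antibody, rescuing only plentiful antibody. Therefore, disable complement at 56°C for 30 minutes and test at 1:20. Background can shift too, so use the mean plus three standard deviations of about 25 identically heated negatives as the cutoff. Findings vary between labs, so confirm better separation against unheated aliquots.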